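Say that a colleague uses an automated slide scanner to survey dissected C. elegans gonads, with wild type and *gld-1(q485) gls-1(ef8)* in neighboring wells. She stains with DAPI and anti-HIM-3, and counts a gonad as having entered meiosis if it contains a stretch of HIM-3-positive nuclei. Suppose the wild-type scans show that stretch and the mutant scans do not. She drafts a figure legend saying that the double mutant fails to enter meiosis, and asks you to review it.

That legend would report a block in a strain in which essentially every germ line enters meiosis. These mutant cells enter without detectable HIM-3 staining, for reasons nobody knows. Her wild-type well shows that the antibody works, but cannot show that it reports entry in the mutant.

She should dissect a new batch, grown at 20°C, 24 hours after mid-L4. The stain should be DAPI, phospho-specific anti-SUN-1 (pSUN-1) at 1:1000 and monoclonal anti-REC-8 at 1:20, with secondaries at 1:500. The scans must resolve the shapes of individual nuclei.

Reading each gonad from its distal tip, she should find where nucleoplasmic REC-8 weakens and nuclei become crescents. Some REC-8 may remain. If a zone of pSUN-1-positive nuclei accompanies that change, the gonad counts as entered, whereas a few stray positive nuclei do not qualify. A block requires nucleoplasmic REC-8 along the whole gonad, with neither meiotic shapes nor marker staining.

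Send the legend back, and ask her to rewrite it from the new scores, reporting the missing HIM-3 as a separate staining observation.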